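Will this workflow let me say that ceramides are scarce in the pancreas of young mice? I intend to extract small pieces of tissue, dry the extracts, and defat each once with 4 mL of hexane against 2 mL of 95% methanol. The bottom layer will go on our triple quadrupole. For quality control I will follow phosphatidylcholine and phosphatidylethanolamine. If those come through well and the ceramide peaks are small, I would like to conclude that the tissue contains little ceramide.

Drop to 2% water in the methanol, and follow the ceramides with their own standard before drawing that conclusion. In a single 2:1 partition of mouse pancreas extract, 5% water lowers the ceramide signal in the methanol layer by more than half compared with anhydrous methanol. The major phospholipids stay mostly in that layer, so your quality control would pass while the cleanup shrank your ceramide peaks.

At 2% water, expect to lose about a quarter. That is worth accepting because triglycerides and cholesteryl esters, although they go mostly into hexane anyway, carry over noticeably into anhydrous methanol, and 2% water curbs this.

Here is how to proceed.

1. Add a deuterated ceramide standard before extraction.
2. Dry the extract from about 3 mg of tissue, and add 2 mL of hexane and 1 mL of methanol containing 2% (v/v) water.
3. Vortex three times for 30 seconds each, centrifuge at 5,000 rpm for five minutes, and collect the lower, methanol layer.
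4. Partition aliquots of one extract at 0% and 2% water. Measure ceramide, its standard and triglyceride in both layers.
5. Compare the layers. Ceramide signal that falls in methanol and rises in hexane is being lost to the partition. A fall with no gain in hexane means you should look for handling loss or ion suppression. A steady signal means the water costs no extra ceramide.
6. Trust the standard to correct the loss only if the ceramide-to-standard ratio stays constant.
7. If a fatty extract leaves too much triglyceride in the methanol, first try larger solvent volumes or repeated partitions, and repeat the comparison under those conditions.

The losses above are relative signals, so you cannot use them as recovery factors to calculate tissue content. Use the least water that clears enough fat, and base your claim on ceramide quantified against the verified standard.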